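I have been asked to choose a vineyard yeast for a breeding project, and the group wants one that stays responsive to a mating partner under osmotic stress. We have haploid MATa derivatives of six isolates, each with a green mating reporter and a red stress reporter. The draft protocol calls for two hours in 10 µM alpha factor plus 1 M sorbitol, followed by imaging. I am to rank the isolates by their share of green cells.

That ranking could end up reflecting survival as much as responsiveness. In laboratory yeast, this mixture can kill about one cell in three, while substituting 0.75 M KCl leaves well over nine in ten alive. I would be liable to read the corpses as stressed cells refusing to mate, since they can look red without turning green. I will therefore start with KCl. I cannot assume vineyard isolates behave like the laboratory background, so each gets a methylene blue count with both stimuli present. I will rank on living cells and list each isolate's dead fraction alongside.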